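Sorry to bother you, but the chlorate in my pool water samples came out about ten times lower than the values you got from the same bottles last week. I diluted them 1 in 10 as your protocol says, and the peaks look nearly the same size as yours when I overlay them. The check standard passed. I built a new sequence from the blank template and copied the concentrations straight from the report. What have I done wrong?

Most likely the dilution factor is still set to 1 in your new sequence, as a blank template usually defaults to that. The report would then give the concentration in the diluted vial. Matching peaks and a passing check standard suggest your preparation and the instrument are fine.

Enter 10 for each diluted sample, leave the standards and undiluted check at 1, and reprocess. There's no need to rerun anything. Multiplying by ten by hand works too, but don't do both.

If it already says 10, compare the standard concentrations and units in your calibration table with mine, and send me the sequence if nothing stands out.

It's an easy slip and no bother. Saving a pool water template with the factor filled in will stop it recurring.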